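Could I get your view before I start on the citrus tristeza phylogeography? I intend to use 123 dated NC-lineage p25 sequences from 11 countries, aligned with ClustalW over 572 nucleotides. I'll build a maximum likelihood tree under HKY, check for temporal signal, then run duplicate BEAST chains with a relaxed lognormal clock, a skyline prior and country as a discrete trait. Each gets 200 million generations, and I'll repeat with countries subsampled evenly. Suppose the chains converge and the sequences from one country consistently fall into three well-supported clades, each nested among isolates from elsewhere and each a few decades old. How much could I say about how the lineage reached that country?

The discrete trait model treats country as a state that changes along the branches of a dated tree, so an introduction appears as a switch into your country. One arrival followed by local spread should usually give one cluster. Three supported clades, each nested among foreign isolates, are most simply explained by three arrivals.

Could uneven sampling have produced that pattern? It can certainly make a heavily sequenced country look like a source, and the model can never choose a country you haven't sampled. But adding missing foreign sequences wouldn't join your three clades together, and it might split them further. The alternative is one arrival followed by repeated exports, which would be hard to sustain if the intervening foreign lineages are diverse and the pattern survives your even subsampling.

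So I'd say that the lineage probably entered at least three times, or at least as three distinct variants, since one shipment could carry several. Provided your temporal signal check passes, each arrival falls roughly between the clade's split from its foreign relatives and its own common ancestor. Give the credible intervals, which will probably be wide with 572 nucleotides.

I'd describe the origins as the closest sampled sources, with their posterior probabilities. Infected budwood or nursery plants are the likely vehicle, since aphids mainly spread the virus locally, but establishing the actual route would take import records. Go ahead with the analysis.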